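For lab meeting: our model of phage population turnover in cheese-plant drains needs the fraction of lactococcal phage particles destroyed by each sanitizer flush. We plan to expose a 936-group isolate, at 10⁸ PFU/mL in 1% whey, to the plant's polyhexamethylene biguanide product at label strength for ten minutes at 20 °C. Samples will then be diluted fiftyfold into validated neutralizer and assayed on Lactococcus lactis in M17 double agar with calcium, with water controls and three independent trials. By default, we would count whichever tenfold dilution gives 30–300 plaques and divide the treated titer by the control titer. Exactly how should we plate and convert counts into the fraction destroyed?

Your assay has ample range. After the fiftyfold dilution, the control holds 2 × 10⁶ PFU/mL, so 0.1 mL of a further 10⁻³ dilution gives about 200 plaques. The validated neutralizer deals with continued killing and inhibition of the lawn, while the water controls cover ordinary handling losses.

The difficulty is that your model needs particles, and a plaque can come from one phage or a clump. Polyhexamethylene biguanide is a polycation, while phages and whey proteins are mostly negatively charged near neutral pH, so it can plausibly flocculate them. Clumps of ten viable phages would look like 90% destruction with none killed. Water controls would not clump this way, and neutralizer validation does not normally test whether existing aggregates come apart. Dilution might release them, but stable clumps would dilute proportionally and give perfectly normal counts in the 30–300 range. I cannot say how much your isolate will aggregate, but the error could be as large as the effect you want.

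I would therefore split each neutralized sample, treated and control, without spinning or filtering. Plate one half directly. Disperse the other before serial dilution by vortexing in about 0.5 M NaCl with 0.1% Tween 80, a starting guess that is usable only if the control keeps its titer. Plate 0.1 mL of each tenfold dilution in duplicate on your calcium M17 overlays and count plates with 30–300 plaques. Titer is the mean count times the total dilution factor, including the fiftyfold and dispersal steps, divided by 0.1 mL. For each trial, calculate survival as dispersed treated titer over dispersed control titer, then subtract the geometric mean of the three ratios from one.

If dispersal raises the treated titer relative to the control, the default would have counted clumped survivors as destroyed. Use the dispersed result in your model as the fraction inactivated, treating it as an upper estimate of destruction because some clumps may persist and noninfectious particles may remain intact.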